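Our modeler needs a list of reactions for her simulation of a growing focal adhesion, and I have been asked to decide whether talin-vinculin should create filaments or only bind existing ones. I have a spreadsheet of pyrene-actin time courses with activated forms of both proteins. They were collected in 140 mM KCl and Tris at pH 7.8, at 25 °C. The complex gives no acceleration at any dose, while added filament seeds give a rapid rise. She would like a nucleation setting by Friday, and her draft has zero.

The usual move would be to accept zero because the salt was physiological, but that treats one cellular variable as though it were all three. In cool, alkaline buffer, I should expect this pair to stop nucleating well below 100 mM KCl. At 37 °C and pH 7.0, it can nucleate strongly in 100 mM. Salt screens binding, while warmth and lower pH encourage assembly, perhaps providing more nuclei to stabilize. A false zero would force the model to attribute every new filament to something else. The seeds are no reassurance, since they test only the actin.

I will mark the parameter as undetermined and get the data it needs.

First, I will set 37 °C, pH 7.0 and 100 mM KCl together, with 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. I will titrate MOPS while warm, preheat the mix and check the liquid's temperature. An actin-only pilot near 2 µM will show whether I need less to resolve the lag.

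Next come actin alone, each protein and the pair, with vinculin varied over a few micromolar. My readout is maximum slope divided by the matched actin-only maximum slope. The same stocks get an activity check at 25 mM KCl, pH 7.8 and 20 °C. Two negatives would send me back to protein quality, talin autoinhibition and both vinculin head-tail contacts.

Given a positive, I will work toward 150 mM KCl, still warm and neutral, because activity above 100 mM is unestablished. The model needs filament counts from TIRF microscopy, as a slope ratio is not a nucleation rate. Capping gets its own term, from elongation off roughly 100 pM spectrin-actin seeds.

Finally, I will repeat with profilin, which should cut nucleation substantially. She will get a range, labeled as coming from permanently activated mutants.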